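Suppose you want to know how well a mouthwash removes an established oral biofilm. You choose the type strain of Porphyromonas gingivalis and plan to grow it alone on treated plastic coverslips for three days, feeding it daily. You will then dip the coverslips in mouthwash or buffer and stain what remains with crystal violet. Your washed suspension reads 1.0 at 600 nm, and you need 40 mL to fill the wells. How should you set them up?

Put 0.4 mL of that suspension into 39.6 mL of pre-reduced brain heart infusion with hemin and menadione. That gives an A600 of 0.01, since stock volume equals target density times final volume, divided by stock density.

Many of you would have used ten to thirty times more, because this organism grows slowly and feeding discards cells. But on bare plastic, heavy seeding can reduce its biofilm or prevent it entirely, leaving your mouthwash nothing to remove. A start of 0.01 establishes well over 72 anaerobic hours, even when you replace three-quarters of the medium daily.

The trend rests on unquantified observations from one laboratory, and its cause is unknown, so check it before testing any product. Seed at 0.003, 0.01, 0.03, 0.1 and 0.3 from three independent cultures. Rinse gently, stain, subtract a medium-only coverslip, and choose by the dye retained.

If a coverslip comes out bare, look at its well. Clear medium calls for checking viability and anaerobiosis. Cloudy medium suggests that the cells grew without attaching, and your first move should be to add fewer.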